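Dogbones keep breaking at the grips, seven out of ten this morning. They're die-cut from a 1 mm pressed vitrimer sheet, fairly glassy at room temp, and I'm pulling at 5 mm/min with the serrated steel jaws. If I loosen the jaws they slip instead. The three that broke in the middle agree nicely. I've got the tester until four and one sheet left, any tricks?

Put emery cloth between the jaws and the specimen, around 180 to 240 grit with the abrasive facing the sample. The serrations are probably notching your glassy material, and the cloth gives grip at lower pressure. Tighten evenly and clamp the whole wide end, keeping the jaws clear of the shoulders. Rubber-faced jaws are worth trying too, if you have them.

Test this on the long halves of this morning's specimens before cutting the last sheet. If they still crack at the jaws, superglue card tabs to both faces and allow 20 minutes to set.

Next, check alignment, since slight bending is enough to break a brittle specimen. Breaks always at the same grip suggest misalignment, while cracks starting at tooth marks implicate the jaws. Line each specimen up against a square and remove the clamping load before starting.

Cold die-cutting can also leave edge cracks. Warm the sheet just above Tg, cut, cool the pieces flat, and smooth any nicks lengthwise with 600 grit. Cut just two initially, and use a narrower-waisted die if they still fail at the grips.

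Stay at 5 mm/min so you can compare with your three good results, and aim for at least five valid breaks. If time runs out, the grip failures can still give you modulus, provided they didn't slip early on.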